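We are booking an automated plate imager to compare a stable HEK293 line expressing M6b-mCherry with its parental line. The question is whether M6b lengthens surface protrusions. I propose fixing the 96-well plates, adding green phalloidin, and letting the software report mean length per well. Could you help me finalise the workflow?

The imager produces a length by following fluorescence until it fades into background, so each value reflects both what survives processing and how far the label extends. With the related protein M6a, phalloidin misses the outer parts of tubules in COS cells, L cells and hippocampal neurons. That makes coverage worth testing for M6b, where the outcome may differ.

1. Replace the parental comparator with a line carrying a non-tubulating mCherry membrane marker. Match expression and surface delivery so that both lines can be traced in red.
2. Save the positions of about 5–10 live cells per line and image them with exposures suited to faint protrusions.
3. Fix, stain and return to those positions. Trace the channels separately, and reject phalloidin if it omits tagged protrusions or ends.
4. Compare red counts and lengths before and after fixation, which can itself destroy protrusions. Estimate background variation from repeated tracings and consecutive live frames.

Book live, gentle mCherry imaging for both lines if either shows a loss beyond that variation. Otherwise, run fixed plates and segment on mCherry.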